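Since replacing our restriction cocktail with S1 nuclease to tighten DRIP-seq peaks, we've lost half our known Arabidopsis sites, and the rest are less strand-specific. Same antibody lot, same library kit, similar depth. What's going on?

My best bet is S1 itself, which can misplace R-loop boundaries and weaken enrichment, possibly by attacking the hybrids. It prefers single strands, but also cuts at nicks and transiently melted AT-rich stretches, which are plentiful in Arabidopsis. As sites disappear, double-stranded background, which reads on both strands, makes up more of the remaining signal. Removing only the displaced strand should not reduce strand specificity.

Switch to mung bean nuclease, which removes that strand and cuts the junctions while leaving hybrids largely intact. Use 5 U of TaKaRa enzyme per 100 µl overnight at 37°C, titrating for other suppliers, then phenol-chloroform extract and sonicate before the IP. Less S1, a shorter incubation and a prompt EDTA stop might help, but even brief digestion can shift boundaries.

The next candidate is fragmentation. S1 barely cuts intact duplex, so if it was a straight swap, hybrids may carry long double-stranded flanks that lower recovery and dilute the strand signal. In that case, add gentle shearing to 200 to 300 bp before the IP. If you already sonicate, excess heat or energy may be destroying hybrids, so use fewer cycles and keep samples cold.

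The third is RNA damage during the reaction or cleanup. S1 buffer contains zinc, which cleaves RNA when hot, and heat inactivation can also melt short hybrids. Stop on ice and purify instead.

To separate these, split one DNA prep into your old digest, mung bean nuclease, S1 buffer alone, and S1 at your current dose, a tenth and a hundredth. Purify the last five and give them the old digest too, so fragmentation is matched. Run your current protocol alongside, check sizes on a gel, and do DRIP-qPCR at three lost sites, three retained sites and a negative region, with RNase H controls. Dose-dependent loss implicates S1, loss in buffer alone implicates the conditions, and loss only with your current protocol implicates fragmentation. Compare percent input, since fold enrichment can hide poor recovery, and confirm strandedness and tighter peaks with one shallow library from the mung bean and sonication protocol.

If neither nuclease preserves the sites, use frequent cutters such as MseI, DdeI, NlaIII and MboI, as in Arabidopsis ssDRIP-seq. Before any bench work, though, inspect coverage at the missing sites, since narrower, shifted peaks can fail an overlap test while still being present.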